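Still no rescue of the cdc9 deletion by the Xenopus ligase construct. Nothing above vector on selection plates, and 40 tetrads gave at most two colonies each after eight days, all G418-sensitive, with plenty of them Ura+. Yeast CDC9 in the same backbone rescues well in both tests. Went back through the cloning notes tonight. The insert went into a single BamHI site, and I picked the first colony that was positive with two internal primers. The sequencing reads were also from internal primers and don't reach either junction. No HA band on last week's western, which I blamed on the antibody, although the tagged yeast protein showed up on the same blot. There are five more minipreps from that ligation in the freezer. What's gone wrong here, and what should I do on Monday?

The insert is most likely in backwards. A single BamHI site allows either orientation, and neither the internal PCR nor the reads could tell them apart. That would explain both the failed rescue and the missing HA band. The antibody worked on the yeast protein, and the Ura+ spores show that the plasmid gets through meiosis.

On Monday, check the current plasmid and all five spare minipreps by PCR, using a forward promoter primer and a reverse internal primer. Only the correct orientation should give a product, while the promoter primer paired with the forward internal primer reveals reversed clones. A digest cutting once off-center in the insert and once in the vector works too. If all five have inserts, there's about a 97% chance that at least one is right. Send a good one for whole-plasmid sequencing. If none is right, reclone with two enzymes or Gibson assembly.

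Transform the diploid that day, with both controls, and blot for HA while the transformants sporulate. Hold off dissecting until there's a band. Rescue should give G418-resistant spores that are all Ura+ and cannot grow on 5-FOA.

If the original faces forwards, the next suspect is a junction error, such as an out-of-frame tag, a stop codon before a C-terminal tag, or a stray upstream ATG. Sequencing will show which needs repairing. If the whole construct is correct, suspect poor expression and try a stronger promoter, a 2-micron vector or a codon-optimized gene.

Only once the protein is visible does failure say anything about complementation. It's worth germinating one set of spores at 23 to 25°C on this next attempt, since a frog enzyme may struggle at 30°C.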